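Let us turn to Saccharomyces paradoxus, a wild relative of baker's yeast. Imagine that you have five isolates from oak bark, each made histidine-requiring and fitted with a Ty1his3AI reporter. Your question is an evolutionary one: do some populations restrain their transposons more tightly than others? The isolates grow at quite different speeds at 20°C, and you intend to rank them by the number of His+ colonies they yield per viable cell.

Your ranking will depend on when you sample. On any fixed day, a fast isolate may have stopped growing while a slow one is still dividing. In baker's yeast, entering stationary phase can lower the apparent rate about sixfold, enough to make a fast grower look like a strong repressor. Reviving the cultures at 30°C makes matters worse, because His+ cells lose ground as the population doubles. We cannot assume the same magnitudes in S. paradoxus, so guard against both effects and check them.

First, get growth curves and pick a density comfortably within exponential growth for all five isolates. Seed independent cultures at about 5,000 cells/mL from 30°C starters. Grow them at 20°C, predicting each harvest as lag plus doubling time multiplied by log2(target/starting density). When an isolate reaches the target, spread it immediately on histidine-free and rich agar. You are now comparing His+ cells per viable cell after equal doublings.

Finally, repeat at another density, and compare frequencies before and after a measured regrowth. Unequal loss among isolates could masquerade as unequal restraint.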